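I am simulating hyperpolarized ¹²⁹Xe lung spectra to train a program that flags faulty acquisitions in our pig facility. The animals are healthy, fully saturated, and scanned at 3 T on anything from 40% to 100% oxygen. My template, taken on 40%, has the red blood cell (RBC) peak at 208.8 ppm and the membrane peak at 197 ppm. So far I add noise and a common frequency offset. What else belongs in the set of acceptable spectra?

Add an RBC peak that moves independently with arterial oxygen pressure (PaO₂), or your program may reject good scans taken on high oxygen. Full saturation does not appear to fix this frequency in pigs. It drops roughly 2 ppm across your range, the reverse of the human response to oxygenation. A common offset cannot mimic this, because it preserves the peak spacing.

Sample PaO₂ from 180 to 390 mmHg and place the RBC line at 208.8 − 0.01 × (PaO₂ − 180) ppm. Keep the membrane within about 0.1 ppm of its template position. Toward the top of the range, broaden the RBC line by about 10 Hz and raise its relative signal by about a fifth. Then add variation between animals, noise and your offset.

Support for these values is limited. Before deployment, collect real spectra with paired blood gases at several oxygen settings, regress shift on PaO₂, and substitute your own coefficients. Confirm in separate pigs that false alarms do not increase with oxygen, and restrict the program to healthy pigs.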